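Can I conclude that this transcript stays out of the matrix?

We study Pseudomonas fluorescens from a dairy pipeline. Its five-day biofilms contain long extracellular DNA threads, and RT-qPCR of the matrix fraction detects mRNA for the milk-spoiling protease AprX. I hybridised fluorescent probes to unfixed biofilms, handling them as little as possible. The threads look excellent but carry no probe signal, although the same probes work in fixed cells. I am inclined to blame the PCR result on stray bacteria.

You cannot conclude that yet. In P. aeruginosa, matrix mRNA is bound to extracellular DNA, probably as hybrids, and probes barely reach it. Well-preserved threads can therefore be dark even when they carry RNA. Whether your species behaves this way is untested here, so check by loosening the DNA before hybridising.

Give sister biofilms 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Make it up in 100 mM Tris, pH 7.5, with 25 mM MgCl2 and added CaCl2. Rinse with nuclease-free water, hybridise overnight and counterstain with TOTO-1.

Pick the smallest dose that gives distinct signal along unbroken threads. The useful range for P. aeruginosa is about 0.05–0.1 mg/mL, but yours may differ. Too much enzyme removes the threads and the signal with them. The untreated dish shows you the original architecture.

Digest your scrambled-probe and knockout controls equally, since undigested negatives would look clean whatever their specificity. Add sense probes to check for binding to newly exposed DNA. If only your aprX probes on the wild type light up the threads, your first result was a false negative.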